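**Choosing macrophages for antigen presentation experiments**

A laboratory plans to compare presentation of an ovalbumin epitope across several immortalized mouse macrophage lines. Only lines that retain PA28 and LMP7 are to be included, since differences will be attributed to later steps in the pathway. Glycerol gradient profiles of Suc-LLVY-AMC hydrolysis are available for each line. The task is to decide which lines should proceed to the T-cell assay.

Admit a line only after immunoblots confirm both proteins. Selection by hydrolysis could let a proteasome defect pass as a downstream one. Gradient activity may barely register the absence of PA28, and the literature variously associates LMP7 deficiency with reduced, preserved or increased cleavage.

The source of that conflict is unresolved, and evidence on PA28 is limited, so local calibration is necessary. Fractionate wild-type, PA28-null and LMP7-null cells in replicate under the same conditions, and give the profiles only as much weight as the separation of these controls justifies.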